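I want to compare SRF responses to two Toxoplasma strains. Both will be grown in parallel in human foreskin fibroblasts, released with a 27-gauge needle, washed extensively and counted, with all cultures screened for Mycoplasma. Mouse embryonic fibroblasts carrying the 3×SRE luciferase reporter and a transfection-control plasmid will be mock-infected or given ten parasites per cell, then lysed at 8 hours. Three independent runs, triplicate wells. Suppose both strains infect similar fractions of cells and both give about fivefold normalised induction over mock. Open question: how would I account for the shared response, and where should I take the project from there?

The SRE reporter responds to SRF working with its cofactors, chiefly ternary complex factors activated by MAP kinases and MRTFs activated through Rho and actin. Toxoplasma contacts the cell and delivers secreted proteins during and after invasion, so it has ample opportunity to engage these pathways within 8 hours.

Endotoxin could imitate this only if enough were present to drive a strong SRE response. These parasites come from clean fibroblast cultures with no Gram-negative source, and extensive washing would dilute any traces from reagents. It is an implausible cause of a reproducible fivefold rise.

With similar infection rates and normalised signals, the best account is that both strains activate host SRF through a mechanism they share. Next, I'll confirm SRF dependence with a mutated SRE and measure endogenous EGR1 and FOS. Then I'll compare live parasites with heat-killed, invasion-blocked and rhoptry-secretion-blocked ones to find the triggering step, and use MEK and Rho pathway inhibitors to identify the host route. Conserved parasite factors are the candidates to pursue, and either strain will serve.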